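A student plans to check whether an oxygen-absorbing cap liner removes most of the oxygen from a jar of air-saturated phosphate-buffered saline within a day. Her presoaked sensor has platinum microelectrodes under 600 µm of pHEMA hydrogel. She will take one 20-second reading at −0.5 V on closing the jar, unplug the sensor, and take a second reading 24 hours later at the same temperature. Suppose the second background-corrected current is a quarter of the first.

**1. When does reading such a sensor inflate its signal?**

It happens with frequent pulsing. In air-saturated buffer, a pulse every 2 minutes makes the signal grow by roughly two thirds in a day, which imitates rising oxygen.

**2. Does that affect her comparison?**

No. Her sensor receives only two pulses and rests unplugged for a day between them, so there is no frequent pulsing to drive the growth.

**3. What should she conclude?**

She should take the current ratio as the oxygen ratio, as usual, and report that about three quarters of the dissolved oxygen is gone.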